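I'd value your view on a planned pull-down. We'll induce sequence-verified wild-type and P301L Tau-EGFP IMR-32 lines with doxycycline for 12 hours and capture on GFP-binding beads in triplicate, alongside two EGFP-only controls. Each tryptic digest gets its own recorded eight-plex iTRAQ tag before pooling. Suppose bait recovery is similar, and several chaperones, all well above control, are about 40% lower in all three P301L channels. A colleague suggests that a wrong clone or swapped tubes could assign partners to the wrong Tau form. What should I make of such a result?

I first ask what a mix-up would have to look like. A single swap between wild-type and mutant tubes would leave a discordant channel in each group, and a swap with a control would show up as missing Tau. Neither gives three consistently lower P301L channels with similar bait recovery. Reversing the conclusion would take a wholesale exchange of the lines or of both sets of tags, and with verified sequences and recorded labelling I have no reason to suspect that. The tryptic peptide spanning residue 301, if detected, would confirm the channel identities from the same data.

I also wonder about iTRAQ ratio compression from co-isolated peptides. That usually pulls ratios towards one, so it would more likely understate this difference than create it. Unequal bait and bead background are poor explanations too, since Tau recovery is similar and the chaperones sit well above the EGFP controls.

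I would therefore take the result at face value: in these cells, after 12 hours of induction, P301L Tau co-purifies with about 40% less of these chaperones than wild-type Tau does. I would report a bait-normalised ratio of about 0.6 (log2 about −0.74) and describe it as reduced association, whether direct or indirect.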